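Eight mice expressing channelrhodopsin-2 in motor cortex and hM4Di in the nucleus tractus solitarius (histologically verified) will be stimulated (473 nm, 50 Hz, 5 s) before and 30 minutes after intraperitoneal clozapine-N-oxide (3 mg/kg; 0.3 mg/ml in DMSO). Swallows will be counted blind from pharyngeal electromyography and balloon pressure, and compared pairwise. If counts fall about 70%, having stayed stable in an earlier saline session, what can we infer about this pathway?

A 70% fall would not establish that the nucleus tractus solitarius relays cortically evoked swallowing, because the vehicle could cause it. Giving 3 mg/kg at 0.3 mg/ml means injecting 10 ml/kg of neat DMSO, roughly 11 g/kg. That approaches the lethal range and could depress breathing and reflexes within 30 minutes, which the saline session does not control for.

Damage from the viral injection cannot readily explain the drop, since it is present in both measurements. Off-target effects of clozapine-N-oxide are possible, but much less pressing than this solvent dose.

Before starting, we will reformulate in saline with about 1% DMSO, and include matched vehicle sessions and drug-treated mice lacking hM4Di. A fall confined to drug-treated hM4Di mice would then support a role for these neurons.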